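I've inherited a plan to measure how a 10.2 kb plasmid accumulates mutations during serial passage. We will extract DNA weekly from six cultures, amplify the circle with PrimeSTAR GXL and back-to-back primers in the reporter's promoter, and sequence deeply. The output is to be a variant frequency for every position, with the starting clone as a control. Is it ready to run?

Some of the positions I'm measuring will be supplied by my own reagents. Wherever a primer becomes part of a product, reads report the oligo, whatever the template said. About 50 bases of promoter would therefore look perfectly stable, just where mutations that silence the reporter might arise. Deeper sequencing wouldn't help, and the control would look equally clean.

So the primers need changing. Turning them inward sounds hopeless, since a tiny amplicon ought to take over. Yet GXL on 8-11 kb circles also makes a product of the entire plasmid plus the overlap, with only slightly lower efficiency than an outward pair. The reason is unknown, but that product carries a second, internal copy of each binding site.

I'll space the 5′ ends about 130 bp apart, use 0.25 µM of each primer, and run 30 cycles with a 2-minute extension at 68°C. The old pair can be my amplification control. After gel-purifying the long band, I'll call the primer sites only from reads that continue beyond each primer's 5′ end, setting the variant threshold from the starting clone.

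Recovery of mutations there follows from the geometry but hasn't been tested directly, and the short product might carry oligo sequence inward. I'll confirm any mixed calls at those sites with a separate flanking PCR.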